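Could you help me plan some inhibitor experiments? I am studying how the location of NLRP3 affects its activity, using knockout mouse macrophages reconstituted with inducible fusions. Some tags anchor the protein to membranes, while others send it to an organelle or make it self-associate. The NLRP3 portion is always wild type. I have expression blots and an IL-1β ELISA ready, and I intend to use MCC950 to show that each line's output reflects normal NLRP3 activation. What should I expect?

Expect the answer to depend on clustering. MCC950 keeps the NACHT domain closed, and forced assembly seems to loosen it. A fusion can therefore use its NACHT domain yet resist the drug, even when treated before expression. Relying on MCC950 alone could make you discard a valid line.

1. Sort the constructs first. Image each after priming and induction, and measure IL-1β with and without nigericin. Membrane-anchored versions that need nigericin should be sensitive. Those that form puncta and signal unprompted may stay near vehicle levels or dip slightly without a dose trend.

2. Compare mechanisms. Titrate MCC950 at 0.1–10 µM, the covalent inhibitors oridonin at 0.5–2.5 µM and RRx-001 at 0.1–0.5 µM, the reported ATP-site inhibitor CY-09 at 1.5–6 µM, and the deubiquitinase inhibitor G5 at 0.3–1.25 µM.

3. Add compounds 30 minutes ahead of LPS and inducer, and harvest supernatants roughly 11 hours later. Calculate 100 × treated/vehicle separately for every construct.

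4. Verify MCC950 on wild-type NLRP3 with nigericin and on R258W. This mutant needs no trigger but remains sensitive, so it tests your schedule as well as your stock.

5. Apply the panel to a trimerized pyrin domain. It lacks NACHT, so any dose that lowers its output is affecting priming, viability or later steps and should be excluded.

6. Introduce a Walker A mutation into each resistant fusion to disable ATP binding.

7. Read the results together. A fusion that ignores MCC950, responds to the other compounds and requires ATP binding still signals through NACHT. If it ignores every compound and the mutation, suspect that the tag merely brings pyrin domains together.

These expectations rest on a handful of engineered proteins in immortalized mouse cells, and the loosening has not been measured directly. Let your controls settle each case, and test human or endogenous NLRP3 separately.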